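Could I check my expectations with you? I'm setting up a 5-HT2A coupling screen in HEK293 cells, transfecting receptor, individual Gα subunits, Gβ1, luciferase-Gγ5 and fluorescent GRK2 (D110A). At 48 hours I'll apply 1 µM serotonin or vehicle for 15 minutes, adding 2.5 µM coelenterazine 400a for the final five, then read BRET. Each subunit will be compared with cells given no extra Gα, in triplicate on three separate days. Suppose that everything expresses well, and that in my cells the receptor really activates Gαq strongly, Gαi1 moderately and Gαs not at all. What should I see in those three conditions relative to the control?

Let's draw the sensor first. The luciferase sits on Gγ5, paired with Gβ1, and the acceptor sits on GRK2. When the receptor activates a heterotrimer, Gβγ is freed, GRK2 binds it, and BRET rises. The Gα we add determines which heterotrimers carry most of the label, so our readout is serotonin minus vehicle for each subunit.

Now we should ask whether the sensor favours one subunit. Wild-type GRK2 also binds activated Gαq through its RGS homology domain, which could give Gαq extra help in recruiting the acceptor. D110A disrupts that contact while leaving the Gβγ-binding domain intact. Have we then made Gαq hard to detect? Only if recruitment depended mainly on the lost contact, but free Gβγ recruits GRK2 on its own. We may get a smaller Gαq signal than with wild type, yet strong activation should remain clear. Subunits still differ in how readily they release Gβγ, so we shouldn't treat the amplitudes as exact ratios of coupling efficiency.

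Next we look at the control. Cells given no extra Gα still have their own G proteins, including Gαq and Gα11, so they may show a small serotonin response. Added Gα can also lower resting BRET by capturing free Gβγ. Neither upsets the comparison, provided we subtract each condition's own vehicle value before comparing it with the control.

So we should see the largest serotonin-induced BRET increase with Gαq, well above the control, and a smaller increase with Gαi1 that still exceeds the control. Gαs should give no increase beyond the control response. It may even fall slightly below it, if inactive Gαs ties up labelled Gβγ that endogenous subunits would otherwise use, and we would still read that as no detectable coupling.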